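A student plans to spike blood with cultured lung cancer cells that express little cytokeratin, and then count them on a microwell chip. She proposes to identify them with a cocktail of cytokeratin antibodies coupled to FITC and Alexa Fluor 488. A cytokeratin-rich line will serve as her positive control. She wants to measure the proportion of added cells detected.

**What will her stain find?**
It will find most control cells but only about a tenth of the low-expressing lung cells on the chip, so the control gives false reassurance.

**What should she change?**
She should stain indirectly, using unlabelled cytokeratin antibodies, washes and then a fluorescent secondary. Detection in this system rises to roughly half to three-quarters.

**What if she later uses slides?**
The size of any loss there is uncertain. She should stain matched aliquots of her lowest-expressing line both ways, and choose indirect staining if direct staining finds far fewer cells.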